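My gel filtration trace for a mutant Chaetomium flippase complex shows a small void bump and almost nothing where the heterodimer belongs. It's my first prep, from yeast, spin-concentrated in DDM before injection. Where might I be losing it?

My best bet is that little complex reached the column, since a small void bump cannot account for much protein unless larger aggregates were removed beforehand. With a first prep, you can't yet separate a mutant problem from a procedural one.

Blot equivalent proportions of membranes, solubilised supernatant and pellet, flow-through, resin, eluate and concentrate for both subunits, without boiling. If you kept no samples, a 1 L repeat alongside wild type should locate the loss among these possibilities:

1. The mutant may express or assemble poorly. Look for weak membrane signal or a missing partner in the eluate. Screen several fresh transformants and induce at about 20 °C. In some flippases, changing the phosphorylated aspartate sharply lowers expression of both subunits, which no change to the purification will fix. If you changed that residue just to inactivate the pump and both signals are well below wild type, try the DGET glutamate-to-glutamine mutant, which is more likely to express and assemble normally.
2. It may be lost during concentration. A good eluate with a weak concentrate points here. Use a prerinsed 100 kDa device at around 2,000 g, mixing every five minutes, and stop at 1 to 2 mg/mL. DDM also accumulates, so keep the elution volume small.
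3. Extraction may be incomplete, leaving signal in the pellet. Try 1% DDM for an hour at 4 °C with membrane protein at about 5 mg/mL. If only the mutant resists extraction, suspect misfolding.
4. Capture or elution may be failing. Signal in the flow-through calls for longer binding or a relocated tag, while signal left on the resin calls for stronger elution or fresh protease.
5. It may fall apart on the column, giving late or smeared fractions. Check that the running buffer contains about 0.03% DDM, and try LMNG with CHS if it does.

Next time, inject some eluate before concentrating and blot the fractions, because a few micrograms barely register by UV. If that sample looks good and you only need activity assays, you can skip concentration altogether.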